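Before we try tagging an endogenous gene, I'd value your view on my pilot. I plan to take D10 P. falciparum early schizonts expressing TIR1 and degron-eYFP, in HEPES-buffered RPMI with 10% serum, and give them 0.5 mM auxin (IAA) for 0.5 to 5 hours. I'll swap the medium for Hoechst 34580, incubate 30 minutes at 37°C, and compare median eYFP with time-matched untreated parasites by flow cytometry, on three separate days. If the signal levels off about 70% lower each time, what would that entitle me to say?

Your untreated parasites are time-matched, so the normal change in eYFP as schizonts mature is accounted for. The step I pause over is the Hoechst incubation, because the parasites spend 30 minutes warm and without auxin, and degron depletion is reversible. Could the signal recover? New eYFP would have to be translated and then mature before it fluoresces, so I'd expect little to return in that time. Any that did would make you slightly underestimate the depletion, and could not create a 70% drop. The wash also gives any direct effect of IAA on cell pH, and hence on eYFP brightness, time to fade.

A plateau reproduced on three days is then a sound result. You could say that auxin lowers the degron-tagged reporter by about 70% within five hours in TIR1-expressing schizonts, as expected for induced degradation, with roughly 30% of the signal remaining. That justifies tagging an endogenous gene, whose own rate and depth of depletion you would then measure.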